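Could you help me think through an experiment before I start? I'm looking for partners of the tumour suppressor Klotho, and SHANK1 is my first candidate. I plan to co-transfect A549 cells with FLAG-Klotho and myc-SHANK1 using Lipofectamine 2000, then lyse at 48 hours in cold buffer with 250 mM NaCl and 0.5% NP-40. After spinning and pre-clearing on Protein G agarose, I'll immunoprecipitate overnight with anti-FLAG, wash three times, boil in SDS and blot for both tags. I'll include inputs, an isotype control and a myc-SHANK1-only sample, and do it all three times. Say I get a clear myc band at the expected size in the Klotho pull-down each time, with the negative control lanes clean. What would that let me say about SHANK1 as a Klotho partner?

Your controls cover the usual ways of getting a false band. The myc-SHANK1-only sample tests whether SHANK1 sticks to the beads or the FLAG antibody, which matters for a large scaffold that tends to self-associate. The isotype control tests for general IgG binding with both proteins present. Provided the inputs show comparable SHANK1 levels, clean control lanes mean that its recovery depends on Klotho. Your buffer is reasonably stringent, and both full-length proteins run well above the antibody chains.

The point I would weigh most is where the two proteins could meet. SHANK1 is cytosolic, whereas nearly all of Klotho faces the secretory lumen or the outside of the cell, leaving a cytoplasmic tail of only about ten residues. Detergent removes that separation, so they could bind during the overnight incubation. However, a short tail or a bridging membrane protein could also link them in living cells, so topology does not rule out a partnership if you use full-length Klotho. It limits how far you can extend the result, while leaving the observed association intact.

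To take it further, you could express the proteins separately and mix the lysates. Recovery only after co-expression would favour a complex formed in cells, while equal recovery after mixing would leave that question open. An endogenous co-IP would address whether they associate at normal levels, and showing direct binding would require purified proteins.

With the result you describe, you could say that SHANK1 specifically and reproducibly co-immunoprecipitates with Klotho when both are overexpressed in A549 cells. That is good first evidence for SHANK1 as a candidate Klotho partner, associated either directly or through a shared complex.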